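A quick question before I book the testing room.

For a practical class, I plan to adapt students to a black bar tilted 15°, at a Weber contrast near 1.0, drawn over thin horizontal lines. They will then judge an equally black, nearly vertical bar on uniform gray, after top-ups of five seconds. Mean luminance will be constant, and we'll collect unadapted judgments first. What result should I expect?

Your adaptor and test have different surrounds, which can cost you some aftereffect, possibly because adaptation is sensitive to context. With a line-induced illusory adaptor, a gray test can hide transfer altogether, and the bar needs similar lines behind it.

That dependence, however, mainly concerns weak foregrounds. Between real bars it is clear around 0.3 Weber contrast and weak or absent near 1.0, where both of yours are.

Expect the ordinary repulsive aftereffect, with a vertical bar appearing to lean away from the adaptor. Keep the gray test as planned. Fit each student's clockwise responses against orientation, and subtract the unadapted 50% point from the adapted one, which should have moved toward the adapting tilt.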